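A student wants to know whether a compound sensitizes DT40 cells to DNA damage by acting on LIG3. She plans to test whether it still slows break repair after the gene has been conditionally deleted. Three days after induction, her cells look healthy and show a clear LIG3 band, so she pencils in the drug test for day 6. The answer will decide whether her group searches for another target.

**1. Would day 6 give an interpretable answer?**
Probably not. Apoptosis starts around day 4, and activity usually collapses by days 2 to 3 despite the band.

**2. What should set the date?**
She should incubate daily whole-cell extracts with cohesive-ended linear plasmid and compare products/(products + linear substrate) with uninduced controls. This chiefly reflects LIG3, even though LIG1 and LIG4 repair breaks in living cells.

**3. When should she add the compound?**
She should add it when joining is minimal and apoptosis remains low, typically on days 3 to 3.5. Findings differ among labs, so she must check both herself.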